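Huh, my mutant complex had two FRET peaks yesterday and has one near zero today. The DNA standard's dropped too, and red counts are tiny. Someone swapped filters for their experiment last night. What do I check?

Check the red emission filter first. Since the standard dropped too, the fault is almost certainly in the detection path.

1. Ask what was moved. With lasers shuttered and detectors off, confirm that the red filter matches your acceptor and is fully seated, with no extra filter left in.
2. Check that the dichroic splitting the channels is the right one, correctly oriented.
3. Excite free acceptor directly, at about 10 nM, and compare with earlier counts. If they're still low, realign the red detector, since reseating a dichroic can move the focus off it. If you see only dark counts, look for a closed shutter.
4. Rerun the standard, then redo the leakage and gamma corrections.

Once the standard reads normally, remeasure a fresh aliquot of mutant. Today's data aren't worth correcting.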